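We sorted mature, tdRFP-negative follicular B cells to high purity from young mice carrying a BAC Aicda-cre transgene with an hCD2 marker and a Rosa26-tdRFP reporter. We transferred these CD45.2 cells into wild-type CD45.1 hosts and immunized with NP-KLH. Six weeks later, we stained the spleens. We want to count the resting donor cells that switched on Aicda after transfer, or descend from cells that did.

Red cells equal those labeled during development plus those labeled later. In intact young mice, the first term can dominate, because developing B cells trigger Cre and stay red as naive cells. Its size varies between laboratories, so check transitional cells when studying such animals.

Here, the donor cells arrived mature and unlabeled, and host marrow carries no reporter. The first term is therefore effectively zero, leaving only label acquired after transfer. Count CD45.2⁺CD38⁺GL7⁻tdRFP⁺hCD2⁻ B cells as usual, with no developmental correction.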